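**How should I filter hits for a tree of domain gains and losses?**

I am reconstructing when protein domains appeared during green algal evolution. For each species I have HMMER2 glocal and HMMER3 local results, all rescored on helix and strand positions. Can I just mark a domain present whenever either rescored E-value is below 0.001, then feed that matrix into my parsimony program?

HMMER3 outputs preselected, strong fragments, while glocal HMMER2 also outputs many weak whole-domain alignments. That probably helps explain why HMMER3's wrong hits look better after rescoring. Your shared threshold could pass around half of them, creating spurious gains.

Instead, put proteins of known superfamily through both workflows. Separately for each, choose the E-value that admits only your tolerated fraction of reported wrong-superfamily matches. HMMER3 typically needs two to three orders of magnitude more stringency. This guideline has had little testing, so confirm your thresholds on independent superfamilies before building the matrix.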